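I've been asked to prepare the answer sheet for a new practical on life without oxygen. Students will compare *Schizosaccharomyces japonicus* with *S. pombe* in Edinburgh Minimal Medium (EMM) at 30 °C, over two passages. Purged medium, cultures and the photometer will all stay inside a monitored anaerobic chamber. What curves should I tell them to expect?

Beginners letting in air while sampling would be the usual fear, but nothing leaves the chamber. The weaker point is that I'm promising an outcome I've never seen here. An outcome that varies unaccountably from place to place can't be forecast by reading about it.

*S. pombe* should divide a few times and stop. *S. japonicus* uses hopanoids in place of sterols, and can keep roughly its aerobic pace in EMM at 37 °C. But reports on anaerobic EMM are mixed, and nobody has shown that temperature explains them. If both curves flatten, the class will wrongly learn that both yeasts require oxygen.

I'll rehearse in the teaching chamber at 30 °C, using EMM and yeast extract with supplements (YES), with aerobic flasks of each. Every anaerobic curve will follow an anaerobic preculture in its own medium. *S. japonicus* should grow in YES without ergosterol or Tween 80. If it also keeps growing in anaerobic EMM, the practical stands. If that flask alone fails, the class gets YES. The answer sheet will show my rehearsal curves.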